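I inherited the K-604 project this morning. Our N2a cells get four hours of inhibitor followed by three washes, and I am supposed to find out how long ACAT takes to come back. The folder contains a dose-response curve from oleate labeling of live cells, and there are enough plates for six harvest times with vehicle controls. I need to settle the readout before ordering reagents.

Above all, I must give every sample the same excess cholesterol. I'll solubilize each harvest in CHAPS, transfer lysate into cholesterol-rich phosphatidylcholine and taurocholate micelles, and add radioactive oleoyl-CoA. Then I'll compare ester formed per minute per milligram with vehicle harvested alongside.

Reusing the live-cell pulse would fool me. Four hours of blockade leaves a cholesterol backlog beside ACAT, and its esterification would push my curve past control and make recovery look early. K-604 inhibition should persist through detergent and dilution, and I'll confirm that with an unwashed dose series.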